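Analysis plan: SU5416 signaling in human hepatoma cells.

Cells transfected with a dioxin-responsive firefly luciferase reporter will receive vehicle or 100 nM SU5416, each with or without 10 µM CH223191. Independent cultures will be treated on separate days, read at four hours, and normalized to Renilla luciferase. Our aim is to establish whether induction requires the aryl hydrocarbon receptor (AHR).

We will report retention, (combination − antagonist alone) / (agonist alone − vehicle), with a confidence interval. We anticipate a value near one, because SU5416 largely escapes CH223191 even at a hundredfold excess while still acting through AHR. High retention will therefore not count as AHR independence.

Since findings differ between laboratories, we will verify sensitivity by titrating each compound against the other, with 1 nM TCDD as the blockade control. Our conclusion on dependence will rest on whether induction disappears in AHR-deficient cells and returns when the receptor is restored.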